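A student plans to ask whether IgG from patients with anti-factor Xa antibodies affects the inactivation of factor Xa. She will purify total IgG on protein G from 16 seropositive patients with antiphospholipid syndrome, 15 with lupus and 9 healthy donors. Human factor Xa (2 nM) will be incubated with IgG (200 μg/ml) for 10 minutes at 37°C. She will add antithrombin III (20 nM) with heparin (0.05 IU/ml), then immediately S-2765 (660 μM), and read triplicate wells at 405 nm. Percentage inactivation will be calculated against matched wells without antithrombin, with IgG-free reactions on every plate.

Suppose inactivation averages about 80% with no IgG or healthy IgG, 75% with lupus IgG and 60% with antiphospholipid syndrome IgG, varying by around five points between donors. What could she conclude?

She could conclude that IgG from these patients with antiphospholipid syndrome partly protects factor Xa from inactivation by antithrombin and heparin in this purified system. Lupus IgG has a much smaller effect, if any, and healthy IgG has none that is detectable.

The main effect is substantial. A fall in inactivation from 80% to 60% means that residual activity doubles, from 20% to 40%. If the five-point variation is a standard deviation, the standard error of the difference from healthy donors is roughly two points, so a 20-point gap is convincing. The 15-point gap between the patient groups is also clear. The five-point shift with lupus IgG is borderline once several comparisons are allowed for. She should average the triplicates and treat each donor as one observation.

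A natural worry is that antibodies against factor Xa might directly alter cleavage of S-2765, and so be mistaken for a change in inactivation. However, each reaction is compared with matched wells containing the same IgG without antithrombin, so a proportional change in substrate cleavage cancels out. For example, an IgG that lowered both signals by a fifth would leave the calculated percentage unchanged. The agreement between healthy IgG and IgG-free wells also shows that adding this much purified immunoglobulin does not itself disturb the reaction.

The result therefore supports interference with the heparin-assisted action of antithrombin. Antibody bound to factor Xa could obstruct the approach of antithrombin or heparin while still admitting a small peptide substrate, although total IgG does not identify the responsible antibody or its binding site. Since both patient groups are seropositive, the difference between them suggests that their antibodies differ in amount, affinity or epitope. Prolonged factor Xa activity is a plausible contributor to thrombosis in the syndrome.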